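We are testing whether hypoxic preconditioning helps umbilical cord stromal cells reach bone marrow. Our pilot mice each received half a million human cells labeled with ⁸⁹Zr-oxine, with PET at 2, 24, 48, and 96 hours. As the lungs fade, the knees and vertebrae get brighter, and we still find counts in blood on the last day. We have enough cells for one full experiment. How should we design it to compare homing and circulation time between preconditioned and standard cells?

Bones that brighten for days while the lungs fade are typical of zirconium leaving dying cells. It passes through blood and sticks to mineral, so the preparation that survives worse could appear to home better. Dead-cell controls only expose this. You need to get the liberated metal excreted.

1. Use deferoxamine, 50 mg/kg. Inject it intramuscularly, since oral absorption is poor. Deferiprone, the better choice for ⁶⁸Ga, clears zirconium less well.
2. Dose 30 minutes before the cells, then three times every day through the 96-hour scan. This schedule matters most, because release is continuous and deposited zirconium is hard to retrieve. Alternate legs and add the injections to your animal protocol.
3. Include mice without deferoxamine for both preparations to estimate removable background. Expect similar early scans and matching lung curves, with bone signals separating after about a day. Spleen may read somewhat lower with treatment.
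4. Beforehand, incubate live labeled cells in deferoxamine or buffer, with detergent-lysed cells as a release control. Retention in live cells should match at 30 minutes and at longer exposures.
5. Give free ⁸⁹Zr to additional mice, with and without the drug. Most bone uptake should disappear, and the remainder shows how incomplete clearance is.
6. Measure donor DNA in blood by qPCR, and convert it as %ID/g = 100 × cells per gram ÷ cells injected. Divide the area under the radioactivity curve by that under the qPCR curve, looking for a value near one. Correlation is not enough.
7. At necropsy, count marrow and bone separately. Real homing should persist under chelation.

Base your comparison on the treated groups. The evidence is limited to a few mice over several days, with qPCR confirmation only in blood, so pilot tolerability. Engulfed debris can retain signal, so do not equate it with viability. Reconsider chelation if kidney function is impaired or iron depletion could alter your preconditioning effect.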